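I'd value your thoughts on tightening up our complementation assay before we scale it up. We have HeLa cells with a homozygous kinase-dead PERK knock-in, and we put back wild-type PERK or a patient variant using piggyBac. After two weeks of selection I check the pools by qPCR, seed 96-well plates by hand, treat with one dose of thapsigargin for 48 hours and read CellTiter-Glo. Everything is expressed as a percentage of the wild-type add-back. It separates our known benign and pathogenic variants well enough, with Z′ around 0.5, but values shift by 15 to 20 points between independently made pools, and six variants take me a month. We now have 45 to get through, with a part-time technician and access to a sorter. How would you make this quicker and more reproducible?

I'd use the sorter to match expression between pools. Your shifts most likely reflect piggyBac copy number and insertion sites, and PERK dosage matters because overexpression can activate it and mask partial defects.

1. Put PERK and a fluorescent marker on one transcript, such as PERK-IRES-GFP, which leaves the protein untagged. Order the 45 variants cloned and sequence verified if you can afford it.
2. Transfect in parallel from one low-passage cell bank, using little transposon DNA to limit copy number.
3. Select briefly, then sort at around day 7 to 10, once transient expression has faded. Collect at least 20,000 cells through the same narrow, low GFP gate, using beads to keep it consistent between days. This replaces routine qPCR. Freeze some of each pool.
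4. Run three batches of 15 variants, with two or three independent pools each. Include freshly made wild-type, empty vector, benign and pathogenic controls in every batch, and treat the pool as your replicate.
5. Seed with a dispenser or electronic multichannel, avoiding edge wells. Use vehicle and three or four thapsigargin doses around your current one, in triplicate.
6. Normalize each pool to its own vehicle wells, then scale between empty vector (0%) and wild type (100%) on that plate. This corrects for much of the seeding and growth variation.

Before fixing the gate, check that it isn't too low. Kinase-dead PERK may compete with the add-back, so even healthy pools with plenty of mRNA could be only partly rescued under stress. Compare the wild-type add-back with parental HeLa for PERK protein and for phospho-eIF2α, CHOP and 48-hour viability after thapsigargin, then use the lowest gate that restores the parental response.

Pilot the workflow with three independent pools each of wild type, one benign and one pathogenic variant. If they agree within about 10 points, scale up with overlapping batches, allowing roughly three months. Blot the variants that fail to rescue, since matched GFP won't distinguish unstable PERK from inactive PERK. Include an empty vector lane, because the antibody also detects the kinase-dead protein.

If sorted pools still drift, move to a single-copy Bxb1 or Flp-In landing pad in your knock-in line. It takes two or three months to build, so I'd only start there if you expect many more variants after these.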